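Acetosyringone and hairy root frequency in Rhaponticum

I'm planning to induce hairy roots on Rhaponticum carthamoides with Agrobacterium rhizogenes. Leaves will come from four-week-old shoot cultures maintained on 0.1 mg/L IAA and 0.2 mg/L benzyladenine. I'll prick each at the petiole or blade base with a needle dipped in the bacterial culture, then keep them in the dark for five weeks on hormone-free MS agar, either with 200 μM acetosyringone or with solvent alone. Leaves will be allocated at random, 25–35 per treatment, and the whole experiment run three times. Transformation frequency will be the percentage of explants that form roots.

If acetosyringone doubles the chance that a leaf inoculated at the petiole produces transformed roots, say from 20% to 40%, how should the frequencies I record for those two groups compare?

Your final number counts any leaf with a root, so the first thing to trace is whether roots can arise without transformation. A cut, pricked petiole can root by itself, and the leaves may carry over some IAA. If a fraction b rooted independently in both groups, you would record 20% plus 0.8b and 40% plus 0.6b. A 5% background gives 24% and 43%, and it takes about 17% to shrink the ratio to 1.5. Your shoots receive only a little of a readily degraded auxin, together with a cytokinin that tends to suppress rooting, and the leaves then get no hormone. I would expect a background of zero to a few percent, which leaves the comparison intact. Some leaves pricked with a sterile needle would confirm that.

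Going the other way, a transformed leaf could be lost before you score it. You mention no antibiotic step, so bacteria could overgrow some explants during the five weeks. Needle inoculation delivers a small, local dose, though, and equal losses in both groups would lower both percentages while preserving the ratio. Erasing the effect would require losing about half the responding leaves specifically on acetosyringone, which is unlikely at this ordinary working concentration. Keep all inoculated leaves in the denominator and note any losses. Several roots on one leaf still count once, which matches the per-leaf probability you are asking about.

You should record about twice the frequency with acetosyringone, near 40% against 20%, or roughly 12 against 6 rooted leaves in groups of 30. Individual runs will be noisy, but with about 90 petiole-inoculated leaves per group overall, the 20-point difference has a 95% margin of roughly 13 points and will probably be detectable.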